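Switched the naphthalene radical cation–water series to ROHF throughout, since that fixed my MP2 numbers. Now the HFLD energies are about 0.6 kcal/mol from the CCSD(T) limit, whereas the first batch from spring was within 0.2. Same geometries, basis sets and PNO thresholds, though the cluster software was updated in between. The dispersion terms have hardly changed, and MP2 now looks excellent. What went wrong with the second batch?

The switch to ROHF is the likeliest cause. HFLD is essentially a reference interaction energy plus dispersion, so unchanged dispersion puts the shift in the reference part. For aromatic radical cations with water, UHF usually gives the better HFLD energy, even when ROHF greatly improves MP2 by removing spin contamination. The reason is unsettled, but may be the spin polarization that ROHF omits.

Next, suspect inconsistent subtraction. UHF, quasi-restricted and ROHF energies all differ, so reused spring monomers or a script reading a different output line could shift the series. Check that the dimer and both monomers use the same convention and counterpoise treatment. The software update comes third, through changed defaults such as integration grids or exchange approximations.

To separate these, rerun one spring input unchanged on the current installation, monomers included, then repeat it with ROHF, and subtract by hand. If the first reproduces spring and the second shows the shift, it is the reference. If the first has moved, compare the printed settings between versions. If neither shifts, it is your bookkeeping.

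If the reference is responsible, add your existing dispersion terms to counterpoise-corrected UHF interaction energies, taking care not to read the quasi-restricted energies. Only the dispersion step needs a restricted determinant. Reconsider that choice only if ⟨S²⟩ shows strong contamination and a restricted reference agrees better with CCSD(T). Keep ROHF for MP2, stating both in the methods. There is no need for them to share a reference. Should the discrepancy survive these checks, DLPNO-CCSD(T1) with TightPNO is affordable for this system.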